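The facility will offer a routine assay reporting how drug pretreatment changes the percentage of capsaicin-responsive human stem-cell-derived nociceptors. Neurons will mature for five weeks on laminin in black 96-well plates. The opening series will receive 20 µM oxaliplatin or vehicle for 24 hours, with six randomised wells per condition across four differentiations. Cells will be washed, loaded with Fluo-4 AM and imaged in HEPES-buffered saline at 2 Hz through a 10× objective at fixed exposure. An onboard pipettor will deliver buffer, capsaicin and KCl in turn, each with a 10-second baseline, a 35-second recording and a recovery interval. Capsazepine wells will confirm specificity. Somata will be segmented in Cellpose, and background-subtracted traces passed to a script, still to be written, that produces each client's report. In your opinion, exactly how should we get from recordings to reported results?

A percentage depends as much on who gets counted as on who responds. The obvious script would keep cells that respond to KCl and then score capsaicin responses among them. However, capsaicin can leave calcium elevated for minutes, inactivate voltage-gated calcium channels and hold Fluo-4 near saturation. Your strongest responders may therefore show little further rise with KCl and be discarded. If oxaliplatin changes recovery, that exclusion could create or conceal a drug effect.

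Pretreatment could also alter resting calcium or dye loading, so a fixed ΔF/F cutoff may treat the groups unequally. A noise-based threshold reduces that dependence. Which recording really measures noise, though? Buffer addition is also a mechanical stimulus, and pretreatment might change sensitivity to it. Reasoning goes no further, but experimental data, though still sparse, indicate that your oxaliplatin exposure can produce real responses to buffer. A threshold built from them risks hiding capsaicin responders in treated wells.

Your controls would still look reassuring. An inflated threshold makes buffer and capsazepine recordings score almost entirely negative, strong KCl responses can still pass, and all four differentiations may share the bias.

I would therefore use each well's buffer mean plus three standard deviations, capped at a fixed ceiling above pooled vehicle buffer noise and below clear agonist responses. Apply it to each cell's smoothed peak minus preceding baseline. Separately report the percentage exceeding the ceiling with buffer, and repeat the capsaicin comparison among buffer-negative cells. Divide by neurons responding to capsaicin or KCl, so slow recovery excludes no responder. Average wells within each differentiation and report the four paired differences, their mean and its confidence interval.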